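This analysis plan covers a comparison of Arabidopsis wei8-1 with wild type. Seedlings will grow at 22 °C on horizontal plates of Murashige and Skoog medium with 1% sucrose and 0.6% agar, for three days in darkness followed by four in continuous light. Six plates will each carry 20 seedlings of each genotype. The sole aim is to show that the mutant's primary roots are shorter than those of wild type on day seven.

Both genotypes will be moved from darkness to light at the end of day three, as scheduled. This step matters most, because wei8-1 has roughly normal root length on horizontal plates under either darkness or light alone.

Horizontal plates can understate a weak auxin biosynthesis defect. Vertical plates with 1% agar would be the choice for examining an uncharacterized line, or for displaying this mutant's severe loss of gravitropism and its meristem degeneration. The only endpoint here is root length in wei8-1 after the shift, and horizontal plates reveal that difference.

On day seven, seedlings will be laid out and photographed with a scale. Each primary root will be traced from base to tip by someone unaware of its genotype. Lengths will be averaged by genotype within each plate, and the mutant mean will be subtracted from the wild-type mean. The six differences will be summarized by their mean, a 95% confidence interval and a paired t-test. The study will proceed on horizontal 0.6% agar without modification.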